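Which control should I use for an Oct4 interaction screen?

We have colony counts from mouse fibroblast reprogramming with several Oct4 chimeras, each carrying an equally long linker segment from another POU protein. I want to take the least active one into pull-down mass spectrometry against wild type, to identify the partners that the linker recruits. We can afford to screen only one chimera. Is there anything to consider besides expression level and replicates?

Make sure your chosen chimera differs only in its linker. POU proteins can have different numbers of basic residues clustered at the front of the homeodomain. With equally long segments, a donor with a bigger cluster may have donated part of it. Choosing the weakest chimera could select for exactly that accident, and your missing partners might then reflect altered DNA binding.

Go back to the parent sequences and box each complete arginine/lysine cluster. Make the boxes flush at both ends by opening a gap within the smaller one. Now inspect your plasmids. Does any residue from a donor's box sit ahead of Oct4's?

If so, rebuild that construct so that donor sequence ends just short of its box and Oct4 supplies the whole cluster, whatever that does to the length. Repeat the colony assay with old, new and wild-type proteins at comparable expression. Any activity you regain was lost through the junction. Rank the chimeras by the defect that remains, and spend your screen on a clean one that is still impaired.

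This effect is documented for just one paralog pair, but that repeat assay will check it cheaply for yours.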